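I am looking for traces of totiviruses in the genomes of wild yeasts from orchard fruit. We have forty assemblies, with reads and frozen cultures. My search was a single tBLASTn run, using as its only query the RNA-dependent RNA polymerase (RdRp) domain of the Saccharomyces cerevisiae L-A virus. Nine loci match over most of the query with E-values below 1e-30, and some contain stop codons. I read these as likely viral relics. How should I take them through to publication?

Your reading is reasonable, and the standard follow-up will do. Strong polymerase matches become suspect when they come from a profile trained partly on reverse transcriptases (RTs), which has been true of Pfam PF00680 and PF05919. The remedy there is to separate the training sequences by phylogeny and compare scores against the two resulting profiles. You searched once with one authentic viral RdRp, so your scores measure resemblance to that protein, and you have no training alignment to divide.

First, reconstruct the protein at each locus, noting stops and frameshifts. Check them against the reads to distinguish real decay from assembly errors.

Second, do the customary reciprocal BLAST search against a broad database that includes RTs, and inspect the catalytic region with PalmScan. Set aside any locus with a strong RT match or RT-like core. A best match to a hypothetical yeast protein is no reason for rejection, as it may be another relic that nobody has labelled.

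Third, collect at least two supporting observations per locus. Suitable ones are an RdRp core in PalmScan, more than 50 bits in BLASTP against a known RdRp, an RdRp HMMER domain score over 50, more than 100 bits in Foldseek against an RdRp structure, and a branch shorter than 1.5 to a known RNA virus. The thresholds are approximate and the tests are correlated. BLASTP in particular largely repeats your original search.

Fourth, infer a phylogeny with totiviruses, other RNA viruses and several RTs, so that a nonviral placement is possible. Carry a few known RdRps and RTs through your checks as controls.

Fifth, show that each locus lies in yeast DNA. Identify the neighbouring host genes and confirm the junctions with spanning reads or PCR from your cultures.

Finally, tabulate how many loci passed each stage, and describe those with both viral support and confirmed flanks as endogenous viral elements.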